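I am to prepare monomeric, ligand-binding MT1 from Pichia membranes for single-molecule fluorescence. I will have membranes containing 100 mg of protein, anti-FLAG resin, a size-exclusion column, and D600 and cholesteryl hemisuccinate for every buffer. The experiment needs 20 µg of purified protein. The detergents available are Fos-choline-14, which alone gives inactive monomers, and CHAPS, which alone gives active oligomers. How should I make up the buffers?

Yield is the obvious worry, but this much membrane should give 150–200 µg, far more than I need.

What matters more is that I need two properties, each supplied by a different ingredient. My instinct is to load up on the protective one and withdraw the harsh one early. But the harsh one has a continuing job, and the closer a mixture gets to the protective ingredient alone, the more I should expect that ingredient's shortcoming.

For MT1, plentiful CHAPS with a little Fos-choline-14 does give oligomers or aggregates, probably because lipid and protein are never fully dispersed. I could see good binding while each fluorescent spot held several receptors.

I will therefore use CHAPS as an additive, at 0.1% throughout. It needn't reach its critical micelle concentration of roughly 0.5%, since the other detergent forms the micelles. Fos-choline-14 will be 0.25% for extraction and 0.1% on both columns, never less than the CHAPS by weight. I'll collect the monomer peak and check its size by negative stain. If binding needs tuning, I'll fix Fos-choline-14 and find the least CHAPS that keeps that peak binding.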